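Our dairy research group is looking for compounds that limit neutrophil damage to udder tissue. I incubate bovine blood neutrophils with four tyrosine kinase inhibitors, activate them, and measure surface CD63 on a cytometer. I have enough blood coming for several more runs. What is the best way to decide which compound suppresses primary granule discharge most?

Most people would compare CD63 against shared controls. However, other vesicles carry CD63, so, depending on the pathway inhibited, about half the signal may survive a complete block of discharge. Kinase disruption can also depress resting CD63.

Run unstimulated and activated wells for every compound and vehicle, and measure supernatant myeloperoxidase. Taking each treatment's increase over its own baseline, calculate inhibition as 100 × (1 − compound increase/vehicle increase). Rank nontoxic compounds on myeloperoxidase across at least three independent runs. The supporting evidence is sparse and from mouse cells, so score CD63 likewise to check agreement in cattle.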